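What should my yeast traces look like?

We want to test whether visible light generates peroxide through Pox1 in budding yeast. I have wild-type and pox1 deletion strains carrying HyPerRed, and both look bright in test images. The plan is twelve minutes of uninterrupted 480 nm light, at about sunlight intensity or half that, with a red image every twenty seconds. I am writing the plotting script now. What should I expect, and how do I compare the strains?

Leave room below 1.0 on your axis. Expect a flat stretch of roughly two minutes followed by a steady fall, with full intensity ending lowest even if it generates more peroxide. Blue light keeps bleaching HyPerRed and can overwhelm its limited brightening. The evidence for that timing is thin, so measure it on your microscope.

You need the peroxide-insensitive C199S probe in both backgrounds, recorded identically at both intensities. Normalize every cell's median signal to its pre-light value. Then divide each sensor cell's normalized value by the C199S average for the same strain, intensity and frame. Provided the probes bleach alike, a ratio above 1 indicates increased peroxide. Fitting a decay to the active sensor instead would remove real signal.

Plot the mean ratio and its uncertainty beside both uncorrected traces. Test sensor against control on the normalized per-cell values before correction, using Mann–Whitney if they are skewed.

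If Pox1 is the source, deleting it should shrink the corrected light response while sparing the response to 0.4 mM peroxide added under minimal illumination.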